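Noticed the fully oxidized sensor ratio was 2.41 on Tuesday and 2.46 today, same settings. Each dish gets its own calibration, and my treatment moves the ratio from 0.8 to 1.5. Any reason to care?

No, that's a 2% difference, well within ordinary day-to-day variation, and calibrating each dish takes care of it. Your treatment moves the ratio by 0.7, about 14 times as much, and 1.5 is comfortably below the oxidized ceiling.

Carry on, normalizing each dish to its own calibration. I'd only look into it if the oxidized value kept moving in one direction over several sessions, or the span between the reduced and oxidized values shrank noticeably. In that case, check the illumination and background subtraction, and make fresh oxidant.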